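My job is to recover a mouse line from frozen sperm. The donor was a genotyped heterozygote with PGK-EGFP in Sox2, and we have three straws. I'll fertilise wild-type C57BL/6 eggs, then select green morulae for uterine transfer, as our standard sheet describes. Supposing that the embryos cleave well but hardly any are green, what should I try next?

Before touching another straw, I should ask what a negative would mean. I'd be judging the presence of an insert by its output, at an age when the gene around it is still fairly quiet. Inserts can share that quiet period, even with a promoter meant to run everywhere. Why they do is uncertain, though local gene regulation is a plausible explanation.

Half of those dark morulae should still carry the allele. If I called the straw mislabelled or the cassette dead, I would discard good embryos and spend scarce sperm getting the same result.

The standard sheet would suit a PGK reporter at Pou5f1, which lights up around the 8-cell stage. At Sox2, strong zygotic expression and visible fluorescence come only in the blastocyst. My next move is therefore to keep the same embryos in culture, singly and beside wild-type controls, and look again through about E4.5. Roughly half should turn green. I'll genotype a few bright and dark ones to check the separation, and reschedule recipients for blastocyst transfer. Only a shortfall at that later stage would send me to investigate the stock.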